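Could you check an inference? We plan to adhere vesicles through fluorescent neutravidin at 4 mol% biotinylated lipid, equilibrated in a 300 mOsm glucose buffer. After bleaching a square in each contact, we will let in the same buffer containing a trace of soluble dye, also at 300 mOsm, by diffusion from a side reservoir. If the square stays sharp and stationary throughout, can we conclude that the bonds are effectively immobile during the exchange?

A claim of immobility during a solution change makes me ask whether the experiment imposes a force that the mobility test lacks. If so, the test can miss movement that only force produces. After a hyperosmotic shock, for example, blisters stretch bonds and expel them intact, although diffusion scarcely shifts them. Even crowded contacts develop small, dark holes near their edges.

That requires an osmotic jump to draw water into the gap. Your solutions have the same osmolarity and essentially the same solutes, so nothing inflates a blister or stretches the bonds. Thermal motion is what matters here, and photobleaching measures it. You can report the bonds as effectively immobile over the period observed, and run the exchange as planned.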